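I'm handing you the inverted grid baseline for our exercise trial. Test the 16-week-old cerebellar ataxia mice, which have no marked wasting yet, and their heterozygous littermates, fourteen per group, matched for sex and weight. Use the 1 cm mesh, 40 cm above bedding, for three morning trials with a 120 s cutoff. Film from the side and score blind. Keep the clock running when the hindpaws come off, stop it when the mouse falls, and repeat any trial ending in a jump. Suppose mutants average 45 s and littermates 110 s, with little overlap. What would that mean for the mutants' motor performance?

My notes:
A fall at 45 seconds against 110 is a large gap, but the stopwatch only tells me when a mouse left the mesh. Heavier animals drop sooner, and sex can affect hanging time, yet both are matched here. With no marked wasting, I also have little reason to think the mutants are simply too frail to attempt the task.

Could they be letting go by choice? Mice can learn that the landing is harmless, particularly over three trials. Still, 40 cm is a reasonable deterrent, both groups face the same drop, and jumps get repeated. A blind scorer with a side view should usually distinguish a deliberate departure from a slip. Unwillingness seems a poor explanation for two groups that barely overlap.

The hindpaw rule deserves more thought. An ataxic mouse may misplace its hind feet on the 1 cm mesh, end up hanging by its forelimbs, and tire early despite having normal muscle. A weak mouse could produce exactly the same time. That would matter if I were being asked about grip strength, but the question is motor performance, and failing to keep four paws engaged is part of that. Running the clock until the actual fall gives both genotypes the same unambiguous endpoint, so I see no reason to change it.

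Littermates averaging 110 seconds must often be reaching the cutoff, which means their real capacity is understated. Any mild heterozygous phenotype would likewise narrow the gap. Neither could create the difference, and the mutants sit far enough from both zero and the ceiling to show improvement or decline during the exercise trial.

I'll run the protocol as handed over. If those numbers come back, I'll be quite sure that the mutants have a substantial motor impairment on the inverted grid at 16 weeks, and that we have a usable baseline. I'll record it as reduced hanging time, without assigning it specifically to weakness or to poor coordination.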